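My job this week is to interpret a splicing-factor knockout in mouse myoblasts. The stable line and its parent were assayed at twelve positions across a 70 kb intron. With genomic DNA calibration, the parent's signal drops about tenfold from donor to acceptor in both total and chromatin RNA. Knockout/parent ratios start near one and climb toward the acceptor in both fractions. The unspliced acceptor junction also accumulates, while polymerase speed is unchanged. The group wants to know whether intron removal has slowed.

The usual approach treats intron signal as nascent and reads a climbing ratio as slower splicing, which can fail when excised introns decay slowly. Their 3'-weighted signal can erase or reverse the baseline gradient. On a rising total RNA baseline, faster splicing would produce a climbing ratio too.

Our parental baseline falls tenfold. In total RNA, that tells me lariat degradation comfortably outpaces elongation, and the chromatin gradient is just as intact. The ordinary reading holds, so I will skip fitting lariat retention.

I can write the signal as F × (t + T), where F is initiation rate, t is the time needed to transcribe the rest of the intron, and T is the wait for splicing. Lengthening T adds the same amount everywhere, which matters proportionally most at the low 3' end. That matches our ratios and the accumulating unspliced junction.

I will calculate t from distance and polymerase speed, fit relative F and T for each line using replicate errors, and report slower splicing with an interval on the change.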